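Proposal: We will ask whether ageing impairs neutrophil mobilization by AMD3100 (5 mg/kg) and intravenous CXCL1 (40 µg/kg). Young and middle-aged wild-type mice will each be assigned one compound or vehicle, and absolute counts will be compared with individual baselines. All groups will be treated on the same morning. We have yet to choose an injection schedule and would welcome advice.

Review: Resting counts may differ with age, but your individual baselines will reveal that. Two mobilizers in one session also bring to mind the harm that separately tolerated drugs can do jointly. Injected simultaneously, these doses can rapidly kill mice, whereas giving AMD3100 20 minutes earlier has been tolerated and is roughly additive. The lethality is unexplained and varies between labs, so combination studies should check tolerance in a pilot.

That hazard requires both compounds in the same mouse, and yours each receive one, at a dose tolerated alone. Use the ordinary schedule: take a baseline sample, give a single injection at time zero, and bleed at one, two and three hours.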